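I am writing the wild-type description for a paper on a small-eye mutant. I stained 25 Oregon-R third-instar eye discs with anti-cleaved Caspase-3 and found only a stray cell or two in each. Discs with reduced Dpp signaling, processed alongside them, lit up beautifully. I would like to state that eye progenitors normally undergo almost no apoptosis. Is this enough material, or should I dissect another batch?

Images like yours can arise because few cells die or because the antibody misses them. Anti-cleaved Caspase-3 can label induced death strongly while barely registering normal death. Your Dpp control therefore confirms that staining worked but leaves baseline sensitivity unknown, and more discs would carry the same bias.

Spend the next batch on anti-cleaved Dcp-1 (Cell Signaling, Asp216), starting at 1:200. Stain siblings separately for Caspase-3, because both antibodies come from rabbit. Add phalloidin, collect confocal stacks and look just anterior to the furrow, where Dcp-1 may reveal a band of dying progenitors. Evidence for that band is thin and labs disagree for unknown reasons, so see what your own stock shows.

On maximum projections, divide positive pixels in the anterior eye field by all pixels in that field, holding imaging settings and threshold constant. If there is signal, test whether joint knockdown of *reaper*, *hid* and *grim* with *optix*-GAL4 nearly abolishes it. Report the marker, location and index. If both stains are nearly empty, say that little apoptosis was detected with either under your conditions, without claiming that none occurs.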